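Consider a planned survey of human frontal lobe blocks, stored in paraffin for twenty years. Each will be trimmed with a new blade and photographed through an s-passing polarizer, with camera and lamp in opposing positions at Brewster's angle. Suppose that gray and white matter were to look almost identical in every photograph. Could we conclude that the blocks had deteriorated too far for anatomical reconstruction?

Before interpreting an absent difference, ask whether the instrument would display it in a good specimen. A method that singles out surface reflection may fail this test, probably because the finish contributes so much light that differences in composition are lost.

Paraffin-embedded brain gives weak tissue contrast under exact Brewster illumination, with knife marks dominating the picture. Uniform-looking tissue is thus expected even without deterioration. Reading it as damage could condemn a sound archive.

The informative test uses light a few degrees away from the exact angle. On a face crossing the cortical boundary, elevate the lamp and aim it downward, retaining the polarizer and camera position. Examine several offsets, and keep the one with the best contrast and negligible buried tissue. Do not continue until all the stripes vanish, because deeper anatomy will then contaminate the image. With the lamp fixed, identify the cortex by its position. A reversal of gray and white brightness can result from the lighting alone and is no evidence of decay. Judge preservation only after comparing this tuned photograph with a stained section from the same level.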